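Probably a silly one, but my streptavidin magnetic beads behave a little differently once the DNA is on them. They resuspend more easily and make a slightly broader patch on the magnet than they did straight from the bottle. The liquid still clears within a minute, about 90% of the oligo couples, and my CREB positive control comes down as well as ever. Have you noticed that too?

That's a common change after coupling, and nothing is wrong. DNA gives the beads a strongly negative surface, so they repel each other a little more, disperse more easily and pack less tightly on the magnet. With clearing inside a minute, 90% coupling and a good CREB control, you can carry on as you are.

The looser patch can be easier to disturb, so pipette from the opposite wall with the tube still on the magnet. If it ever starts to slide or smear during washes, allow another minute and include about 0.02% Tween 20, leaving it out of the final washes if the samples are going for mass spectrometry.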